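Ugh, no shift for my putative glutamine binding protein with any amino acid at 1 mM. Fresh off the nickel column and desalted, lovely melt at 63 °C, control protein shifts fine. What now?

Most likely it's already full of glutamine from E. coli. These proteins can hold their ligand through nickel and desalting, so you may be melting the bound form, which can show no shift even with 1 mM added.

1. Strip it first. Dialyse for several days against about four changes of well stirred buffer, since released ligand rebinds and one round may not clear it. Then melt stripped and untreated protein side by side, with and without the same amino acids at 1 mM. A lower Tm that climbs back with glutamine is your answer. If it's still flat, rebind it to nickel, wash with about 20 column volumes of 6 M guanidine, step down to plain buffer and elute. Check that it still melts cleanly, then rescreen.
2. It may bind something else, since annotations in this family predict the ligand class better than the exact compound. If no amino acid shifts the stripped protein, check the neighbouring genes and try D-amino acids, ornithine, cystine, dipeptides and polyamines.
3. Binding may be weak or give little shift. If stripping changes nothing, try 10 mM ligand with the pH matched, then ITC with about 30 µM stripped protein and 300 µM glutamine.

Keep some of the original prep, as a flat screen alone doesn't prove anything is bound. If you're still stuck, boil an aliquot, spin out the protein and send the supernatant for LC-MS alongside a buffer blank, because it may have purified its own ligand for you. Make glutamine stocks on the day, as they degrade in solution.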